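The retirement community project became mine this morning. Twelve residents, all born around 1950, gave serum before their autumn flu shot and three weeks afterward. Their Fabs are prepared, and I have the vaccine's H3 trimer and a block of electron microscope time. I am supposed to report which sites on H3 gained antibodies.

These people have decades of H3 memory. The shot could recall antibodies whose Fabs slip off today's H3 during purification but stay on an earlier one. So I'll add trimers from 1968 and the 1990s, and image each bleed separately on all three proteins. A site counts if it rises above its own baseline on any one protein. Without those baselines, I'd confuse old antibodies with boosted ones. Support for this is still slim, so I'll pilot a few residents, keep the trimers that add sites, and confirm those by serum competition.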